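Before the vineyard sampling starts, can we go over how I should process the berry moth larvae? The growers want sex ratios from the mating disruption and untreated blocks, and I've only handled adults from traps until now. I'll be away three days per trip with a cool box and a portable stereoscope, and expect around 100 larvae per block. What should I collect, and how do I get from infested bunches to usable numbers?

I'd bring the larvae home alive, rear them and sex the pupae, which is much easier to learn than sexing larvae. Time the trips for fourth and fifth instars, before many leave to pupate. Collect webbed or bored bunches from at least 20 to 30 vines across each block, keeping edge and interior samples separate. Sample paired blocks on the same day and take larvae of every size, since choosing big ones can favour females. Aim for 120 to 130 to cover losses.

Put the infested portions in labelled tubs with paper towel and fine mesh lids. Hold them at about 10 to 15 °C, clear of the ice packs, and change wet paper daily. Open a few berries on site to check your yield, as many will be empty.

In the lab, put larvae singly into ventilated cups with tortricid diet or unsprayed berries and a strip of corrugated card. Keep them at 23 to 25 °C with 16 hours of light, and most should pupate within two or three weeks. Under the stereoscope, males have a genital opening between two small bumps on the underside of abdominal segment nine, while females have a slit further forward, on segment eight. Let some emerge to confirm sex and species, though late-season pupae may diapause.

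If you need numbers on the trip, dissect large larvae in saline and look for paired testes dorsally in the fifth abdominal segment. They sometimes show through the skin, but practise first, because a missed male gets counted as female. Don't substitute sex chromatin staining of the Malpighian tubules at this age if yours could be Lobesia botrana, whose fifth-instar females can have a tiny or absent W body and pass for males.

For each block, report females, males, deaths and parasitised larvae. With 100 sexed, the 95% interval is about ten percentage points either way, and only differences of around 20 points are reliably detectable, so use several blocks per treatment. Also count infestation on 100 randomly chosen bunches per block. Disruption should reduce larval numbers without shifting the sex ratio, so that count is what tells the growers whether it works.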